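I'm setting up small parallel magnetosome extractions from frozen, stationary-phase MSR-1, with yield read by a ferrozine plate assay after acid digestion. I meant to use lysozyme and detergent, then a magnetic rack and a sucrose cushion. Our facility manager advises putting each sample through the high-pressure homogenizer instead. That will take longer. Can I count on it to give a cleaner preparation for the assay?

Yes. With this material at laboratory scale, homogenization avoids the whole-cell carryover that electron microscopy reveals after enzymatic lysis. It also breaks fewer chains.

With lysozyme and detergent at roughly 90% lysis, cells are still present after ten rounds on the magnet and a 60% sucrose cushion, and total iron comes out higher. The link between those two facts is plausible but unproven. Your digestion would dissolve the iron in any such cells, and ferrozine would report it along with the released crystals.

Prepare each sample at 10% (w/v) in 50 mM HEPES with 5 mM EDTA, pH 7.4. Keep it at 4°C, pass it through once at 10 kpsi, and purify as planned. Expect a few percent of cells to escape lysis. Even so, the iron recovered is similar to that from nearly complete sonication.

A handful of clean micrographs cannot certify that every cell is gone, so count by phase contrast and DNA staining if a sample lyses poorly. Book the homogenizer and use it for the whole series.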